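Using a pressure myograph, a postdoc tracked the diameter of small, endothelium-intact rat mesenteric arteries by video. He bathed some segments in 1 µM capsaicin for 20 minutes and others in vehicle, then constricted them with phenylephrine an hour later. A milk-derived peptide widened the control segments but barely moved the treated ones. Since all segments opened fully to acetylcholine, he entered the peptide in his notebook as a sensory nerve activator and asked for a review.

The entry should read "capsaicin-sensitive," because loss of endothelial nitric oxide (NO) fits equally well. Isolated segments retain sensory endings, and the CGRP they release during capsaicin exposure can virtually silence stimulated NO synthesis in an hour. Full acetylcholine dilation can continue through compensating prostanoids and hyperpolarization. The evidence comes from one group's perfused male rat beds, so he should verify it in his myograph.

Sister segments should receive 10 µM indomethacin for 15 minutes and thereafter, followed by 70 mM KCl with sodium reduced equally. He should record dilation to one minute of 100 nM acetylcholine before and an hour after capsaicin or vehicle. A decline, with normal dilation to the NO donor SNAP (300 nM, two minutes), locates a defect in the endothelium.

He should then compare peptide responses under indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes, matching phenylephrine constriction. If percentage dilation under both inhibitors remains greater after vehicle than after capsaicin, nerves probably contribute. Otherwise, NO loss may suffice, though nerves could act upstream of NO. Inhibition by 300 nM CGRP(8–37) in fresh segments would provide independent support.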